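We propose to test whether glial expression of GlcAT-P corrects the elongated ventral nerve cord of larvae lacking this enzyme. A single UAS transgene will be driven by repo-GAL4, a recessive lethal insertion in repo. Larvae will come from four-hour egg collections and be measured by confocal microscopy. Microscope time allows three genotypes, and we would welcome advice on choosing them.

The treatment here has two components, the gene and the apparatus for expressing it. When a control lacks both, anything the apparatus does is read as the gene's doing. Gut researchers meet this when live yeast raise the electrical resistance of a cell layer, possibly just by settling on it, and so disguise junctions that are coming apart.

Your driver could disguise a change too. It interrupts a gene that glia need, and one copy can increase cord length in this mutant by almost half. The evidence is slim, and reduced repo dosage is only a candidate explanation. Still, a transgene that won back all that length would merely tie with plain mutants and be written off.

Rescue must therefore be assessed against mutants that carry the driver. Choose wild type (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver and one UAS copy (R). Use the same driver chromosome and reporter in D and R. Make D − R, with its confidence interval, the primary outcome, and divide it by D − W for the fraction rescued.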